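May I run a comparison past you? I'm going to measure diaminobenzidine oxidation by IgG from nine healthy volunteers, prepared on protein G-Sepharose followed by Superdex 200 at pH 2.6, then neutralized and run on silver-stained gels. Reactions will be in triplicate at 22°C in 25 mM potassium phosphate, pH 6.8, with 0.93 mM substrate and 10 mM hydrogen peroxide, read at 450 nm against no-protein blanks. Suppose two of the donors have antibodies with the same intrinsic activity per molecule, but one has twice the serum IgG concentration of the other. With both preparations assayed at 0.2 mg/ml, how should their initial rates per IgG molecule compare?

At 0.2 mg/ml, both reactions contain about 1.3 µM IgG, so the difference in serum concentration has been removed. Substrate, peroxide, pH and temperature are also the same.

Could a serum peroxidase carried along with the IgG distort the comparison? It would have to come through purification active, in amounts that rival the antibodies' contribution and differ between donors. Such enzymes start out at roughly ten-thousandfold less than IgG by mass, or lower, and protein G removes most of that. Gel filtration at pH 2.6 then separates noncovalently bound passengers and tends to inactivate haem enzymes. Silver staining alone couldn't exclude a catalytic trace, but those steps together make a meaningful contribution unlikely. Your blanks account for spontaneous diaminobenzidine oxidation.

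The donor with twice the IgG would have about twice the antibody activity per millilitre of serum. In your assay, though, the blank-corrected initial rates per IgG molecule should be the same, giving a ratio of about 1 within experimental error.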